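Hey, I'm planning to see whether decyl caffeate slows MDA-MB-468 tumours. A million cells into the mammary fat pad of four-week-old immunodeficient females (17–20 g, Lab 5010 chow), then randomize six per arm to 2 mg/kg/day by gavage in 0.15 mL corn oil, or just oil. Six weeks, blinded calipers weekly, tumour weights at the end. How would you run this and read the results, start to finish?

Calipers and tumour weights measure bulk, so an inactive compound could appear effective if it made young mice eat less. That would require a sustained deficit, visible as poorer weight gain, which is unlikely at only about 40 µg per mouse daily. The oil supplies roughly a tenth of daily calories, but both arms receive it. Twice-weekly body weights and cage food intake will check this adequately.

Uneven engraftment matters more with six per arm, because MDA-MB-468 grows fairly slowly and two failed takes could mimic a response. Randomizing by size once tumours reach roughly 50–100 mm³ largely removes that risk.

Prepare about 0.25 mg/mL in oil, adjusting for body weight, and dose for six weeks with predefined humane endpoints. Calculate volume as length × width²/2, compare log-volume growth slopes, then weigh and section the tumours. An inactive compound should give overlapping curves and similar final weights. Slower growth and lighter tumours in normally growing mice would support an antitumour effect at this dose, while a null result would leave a modest effect or poor oral exposure possible.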